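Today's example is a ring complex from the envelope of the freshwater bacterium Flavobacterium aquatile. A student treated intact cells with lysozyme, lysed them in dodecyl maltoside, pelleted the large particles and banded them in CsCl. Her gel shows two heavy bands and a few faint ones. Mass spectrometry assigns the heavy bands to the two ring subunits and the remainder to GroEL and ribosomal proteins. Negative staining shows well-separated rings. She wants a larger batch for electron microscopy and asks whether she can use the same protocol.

She can, and it is worth seeing why.

Recall when this order of steps causes trouble. Lysozyme may reach the wall of an intact cell poorly, and surviving peptidoglycan fragments are thought to hold OmpA-like proteins together in large particles. These pellet and band with the target, leaving it a minor component. The warning sign is a set of abundant contaminants that share a peptidoglycan-binding domain. In that case, you would lyse with detergent first, digest the resuspended high-speed pellet with lysozyme and EDTA at 37 °C, and pellet again.

Now look at her identifications. The ring subunits already dominate, and the faint bands are ordinary cytoplasmic proteins. There is no crowd of wall-binding proteins for a later digestion to release. Changing the order would offer little and would expose her extracted complex to a warm incubation.

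So she should scale up as planned, keeping the same proportions of cells, enzyme and detergent. She should check the new fractions by SDS-PAGE and negative staining, confirm the major bands, and take the best fraction to the microscope.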